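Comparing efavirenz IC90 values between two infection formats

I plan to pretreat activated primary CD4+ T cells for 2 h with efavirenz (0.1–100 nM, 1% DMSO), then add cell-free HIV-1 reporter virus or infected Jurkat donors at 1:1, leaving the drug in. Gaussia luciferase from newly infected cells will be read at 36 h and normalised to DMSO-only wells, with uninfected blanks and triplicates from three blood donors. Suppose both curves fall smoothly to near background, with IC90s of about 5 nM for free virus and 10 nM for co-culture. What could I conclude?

My first question is whether falling luciferase really means less infection, since sick cells would also secrete less. To produce these curves, toxicity would have to remove most of the output at 5 to 10 nM. Efavirenz generally harms cells at micromolar concentrations, roughly a thousand times higher, while low nanomolar activity is what I expect from its inhibition of reverse transcriptase. The 1% DMSO may stress primary cells somewhat, but it is also in the reference wells. Toxicity is therefore an implausible explanation.

Next I wonder whether the Jurkat donors contribute signal of their own. Efavirenz would not silence expression from cells already infected, so substantial donor output would leave a drug-resistant plateau. My readout comes from new infections, and both curves fall to near background, which leaves little room for that problem.

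Then there is the meaning of the twofold gap. Cell contact can deliver several viruses to one target, so more drug may be needed to block them all. However, differences in effective inoculum and ordinary uncertainty in fitting an IC90 can also produce a shift of this size, and co-culture includes some free-virus infection. This limits how much mechanism I can attach to the gap, but a large resistant component would have appeared as a much greater shift or a raised floor, and I see neither.

I would conclude that efavirenz potently and almost completely inhibits new infection in both formats, with co-culture needing about twice the concentration for 90% inhibition under these conditions. If the paired ratio holds across the three blood donors, I can report it as a modest shift. The result gives no sign that infection from donor cells substantially escapes efavirenz.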